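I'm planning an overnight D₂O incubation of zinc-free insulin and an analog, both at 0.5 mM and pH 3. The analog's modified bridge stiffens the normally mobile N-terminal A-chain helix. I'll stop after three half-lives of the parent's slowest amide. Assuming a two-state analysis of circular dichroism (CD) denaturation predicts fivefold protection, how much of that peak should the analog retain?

Your forecast assumes all-or-none unfolding in a protein with a mobile segment, and untested assumptions carry through into fitted answers. Brain imagers meet this when standard tissue maps, used merely to start a classification, bias the final amounts of gray and white matter.

CD registers your stiffened helix, and the fit probably credits the whole molecule with its improvement. You'd then count on keeping two thirds of the peak, against the parent's eighth.

The global gain may be far smaller than CD implies. With slowing of around 1.3-fold, a plausible but thinly supported figure, only a fifth remains. Replace the single endpoint with matched time courses, and start one-dimensional spectra immediately, since the clearer differences may lie in fast amides near the bridge.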